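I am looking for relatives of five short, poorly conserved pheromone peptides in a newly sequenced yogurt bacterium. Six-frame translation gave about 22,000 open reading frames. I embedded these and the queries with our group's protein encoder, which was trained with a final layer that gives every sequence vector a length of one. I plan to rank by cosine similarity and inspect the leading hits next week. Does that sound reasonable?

Yes, keep cosine. It can overlook divergent peptides in genome-wide searches of mean-pooled ESM-1b vectors, possibly because it discards their differing lengths, though reports are mixed. Your encoder produces unit vectors by design, so there is no length information to lose. For such vectors, squared Euclidean distance equals 2 − 2 cos θ, and switching would return the identical order.

Sort by descending similarity for each query. As with any search, check that your known peptides retrieve each other against the full genome, omitting self-matches, and then inspect the recurring hits and their neighboring genes.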